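An event can begin and end while you are not looking, and your record will then suggest that it never happened.

Consider a bacterial culture turning brown with pyomelanin. The pigment's precursor is abundant when colour first shows, but nearly disappears as darkening continues, probably because it oxidises. Analyse the finished culture and you may assign the pigment to the wrong pathway.

Or consider interferon in monkey blood cells. To stain it, you must stop the cells from secreting it. Mangabey cells finish responding sooner than macaque cells, so if you intervene late, they seem barely to have responded. The chemistry differs, but both methods mistake brevity for absence.

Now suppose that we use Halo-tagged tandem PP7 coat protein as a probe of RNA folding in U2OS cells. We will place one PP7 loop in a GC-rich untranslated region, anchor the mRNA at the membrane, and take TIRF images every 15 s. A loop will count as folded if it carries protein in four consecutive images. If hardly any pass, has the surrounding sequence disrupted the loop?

Here the bound protein is our precursor or our interferon, and we are assuming that it waits for the camera. If it does not, well-folded loops will fail and we will blame the sequence. There is one useful difference: binding repeats, so we need a closely watched window rather than one well-timed sample.

And it does not wait. For reasons still unknown, this nanomolar binder averages about 3.6 s on a single loop in these cells. Label with 100 nM ligand, image every 2 s for 5 min, and accept any mRNA with one visit of 8 s or more. About half of ordinary one-loop reporters pass. Run that reporter alongside, and suspect your sequence only if it scores clearly lower.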